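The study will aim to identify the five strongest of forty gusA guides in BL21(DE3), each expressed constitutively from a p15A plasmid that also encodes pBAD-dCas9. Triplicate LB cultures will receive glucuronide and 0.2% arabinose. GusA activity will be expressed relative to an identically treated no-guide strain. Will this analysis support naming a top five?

Arabinose must be removed from the ranking cultures. At 0.2%, it depresses GusA without any guide, and normalization cannot restore the lost range, so the original design will not support a top five. Uninduced, the best guides reduce activity about 100-fold.

We will first assay the no-guide strain and several likely strong guides in glucuronide medium with and without arabinose, alongside a no-guide baseline lacking both additives. If good guides approach baseline uninduced, all forty will be ranked without arabinose by no-guide activity divided by guide activity.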